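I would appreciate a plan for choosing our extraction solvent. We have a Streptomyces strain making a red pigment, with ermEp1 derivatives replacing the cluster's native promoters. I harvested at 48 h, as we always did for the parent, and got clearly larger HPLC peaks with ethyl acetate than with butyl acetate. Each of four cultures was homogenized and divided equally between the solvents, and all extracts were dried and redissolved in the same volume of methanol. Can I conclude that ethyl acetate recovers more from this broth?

Compare the two extracts within each culture first. Convert peak areas to pigment amounts using your calibration curve, checking that all fall within its linear range. Then divide the ethyl acetate amount by the butyl acetate amount for each of the four pairs.

Take the logarithms of those ratios, calculate their mean and a 95% confidence interval with three degrees of freedom, and transform back. If the interval lies above one, conclude that ethyl acetate recovers more and adopt it. If you also need absolute recovery, carry a known pigment spike through the extraction alongside an unspiked portion.

The inherited harvest time would matter if you were ranking this strain against its parent or estimating its maximum yield. Replacing native promoters with ermEp1 derivatives can set production back by about half a day and lengthen it by days, so those questions require time courses. Here, both halves of each pair came from one homogenate and began with the same amount of pigment. Promoter timing cannot explain their difference, and your existing samples answer the question.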